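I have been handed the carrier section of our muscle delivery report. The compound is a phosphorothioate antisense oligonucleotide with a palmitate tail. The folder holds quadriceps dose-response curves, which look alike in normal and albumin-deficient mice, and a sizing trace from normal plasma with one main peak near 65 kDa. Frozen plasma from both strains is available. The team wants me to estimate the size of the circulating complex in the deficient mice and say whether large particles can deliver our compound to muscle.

I should run the deficient plasma before claiming that large particles deliver anything. Assuming a move to lipoproteins could inflate my size estimate severalfold. The backbone binds proteins by itself, and histidine-rich glycoprotein (HRG) binds it tightly while being close to albumin in size. Even our normal trace does not prove albumin binding.

I need Kd values, with and without palmitate, for albumin, HRG, transferrin, HDL and LDL. I will divide each molar binding-site concentration by its Kd to get w, then take w/(1 + Σw) as the trace-level share. For the deficient mice I will drop albumin and use measured concentrations, since many other proteins may roughly double. Micromolar HRG with low-nanomolar affinity scores in the hundreds, against tens for lipoproteins, so I expect the complex to stay at 60–80 kDa.

Evidence for HRG is thin, so I will check by depletion and add-back, and look for saturation at dosing concentrations. If the peak stays, our curves say nothing about large-particle delivery. Nor do they show that albumin is normally irrelevant.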